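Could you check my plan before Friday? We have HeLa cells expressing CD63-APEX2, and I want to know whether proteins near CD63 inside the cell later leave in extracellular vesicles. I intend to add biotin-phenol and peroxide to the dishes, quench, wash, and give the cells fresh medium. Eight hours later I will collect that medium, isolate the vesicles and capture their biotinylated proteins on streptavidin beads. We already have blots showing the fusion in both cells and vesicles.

Most people would label on the dish and isolate vesicles afterwards, and for your question that is right. That order can fail when the targets are vesicles already dispersed in conditioned medium. Those can stay undetectably labelled despite carrying APEX2, so they need concentrating and pelleting before the reaction. You, however, are collecting from fresh medium added after the pulse. Your proteins acquire their biotin inside the cell and carry it out with them. Labelling a pellet would lose the link to where they were eight hours earlier.

Go ahead with 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Quench promptly, wash thoroughly and start the chase. Lyse a parallel dish immediately to confirm that the cells were labelled, and take a dish without peroxide through the whole experiment to define background.

At harvest, check that the cells are still healthy, since dying cells could release labelled debris. Confirm that the vesicles contain Alix and CD81 and lack calnexin, then proceed with your capture.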